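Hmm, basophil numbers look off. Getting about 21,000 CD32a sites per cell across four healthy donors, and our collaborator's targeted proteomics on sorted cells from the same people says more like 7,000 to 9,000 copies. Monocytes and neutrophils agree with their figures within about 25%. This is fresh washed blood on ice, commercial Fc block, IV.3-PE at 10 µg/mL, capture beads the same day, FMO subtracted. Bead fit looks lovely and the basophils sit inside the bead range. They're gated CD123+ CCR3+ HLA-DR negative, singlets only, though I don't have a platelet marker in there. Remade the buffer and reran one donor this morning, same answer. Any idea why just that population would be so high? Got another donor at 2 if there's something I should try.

My best bet is IV.3 cross-reacting with CD32b. Basophils carry roughly ten times more of it than CD32a, so binding even a small fraction could double your count, while most monocytes and neutrophils have little. IV.3's preference for CD32a isn't absolute at 10 µg/mL, and neither an FMO nor Fc block corrects that. The cross-reactivity isn't seen in every lab, so confirm it with the block below.

Attached platelets come second. They carry CD32a and pass a singlet gate, though at a few thousand copies each you'd need several per basophil to explain the gap. Third is a low proteomics figure, since small basophil sorts are vulnerable to losses and contamination.

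For the 2 o'clock donor, I'd do this:

1. Stain with and without a CD32b block. After your usual Fc block, add unlabelled 2B6 at 10 µg/mL for 15 minutes on ice, then stain without washing. Use the aglycosylated N297Q form, whose Fc binds Fc receptors poorly. Basophils should drop and B cells fall to near background, with little change on monocytes and neutrophils. If so, keep the block in every CD32a cell stain from now on. If B cells stay positive, titrate 2B6 upward. Don't substitute a pan-CD32 antibody, which can block CD32a too.
2. Add CD41 or CD61 to both tubes, plus CD19, in colours that spill little into PE. If IV.3 tracks the platelet marker and platelet-negative basophils fall towards 8,000 without 2B6, you have your answer. Exclude those events, and in future use EDTA and a slow initial spin to remove platelet-rich plasma before chilling.
3. If you can't get 2B6 by then, titrate IV.3-PE at 0.3, 1, 3 and 10 µg/mL. Cross-reactivity should make basophils and B cells keep climbing after monocytes and neutrophils level off. Use this only as a diagnostic, since diluting enough to avoid CD32b risks undercounting CD32a. Counting needs saturation on both cells and beads, checked separately.

Before then, look for B cells in your existing files, roughly the HLA-DR-positive, CD123-negative lymphocytes. A clear PE shift over their FMO would support CD32b.

If neither explanation holds, ask your collaborator about sort purity, cell input and which CD32a-specific peptides they measured, and compare with CD32b copies if they have them. Until it's resolved, report the basophil figure as IV.3 binding sites. The monocyte and neutrophil numbers look fine.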